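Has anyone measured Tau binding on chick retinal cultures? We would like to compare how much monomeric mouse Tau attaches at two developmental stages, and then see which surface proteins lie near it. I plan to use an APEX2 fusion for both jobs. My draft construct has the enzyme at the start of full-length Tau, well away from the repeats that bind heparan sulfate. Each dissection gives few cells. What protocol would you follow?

**Best answer:** Make the C-terminal fusion your default, and compare it with your draft on cells before dissecting anything. Keeping clear of the repeats does not guarantee binding. APEX2 is about 27 kDa, and at Tau's N-terminus it can reduce surface binding to background, probably because it shields a membrane-binding region there. Both developmental stages would then look negative regardless of their biology. A longer linker or a larger dose is no dependable remedy.

1. Check what is known about binding at each end of your isoform, then purify both fusions and APEX2 by itself.
2. Practice on an abundant neuroblastoma line. Add the three proteins at equal molarities, such as 25, 75, 200 and 500 nM, in serum-free medium. Leave them for 30 minutes at 4 °C, then wash with cold buffer.
3. Immunoblot the retained protein with the inputs alongside. If you prefer an activity readout, correct for each batch's specific activity, since a dead enzyme also looks like failed binding.
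4. For every concentration, compute net binding = fusion signal − free APEX2 signal.
5. Keep the orientation that gives a rising curve. If just one is flat, suspect its tag. If both are, try untagged Tau before deciding that binding sites are missing.
6. Measure net binding per cell at your two stages with the chosen fusion. Then label with biotin-phenol and peroxide, and identify proteins enriched over the free enzyme control.
7. Verify hits by co-immunoprecipitation with Tau lacking APEX2, by binding to purified ectodomains, and by knockdown followed by an uptake assay.
8. Include a heparin competition, because reliance on heparan sulfate varies among cell types.

The evidence for this placement rule is limited, and mouse and human Tau differ near the N-terminus. Your own comparison therefore matters, and it is worth repeating at one dose on retinal cells. Small tags and fibrils may behave differently.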